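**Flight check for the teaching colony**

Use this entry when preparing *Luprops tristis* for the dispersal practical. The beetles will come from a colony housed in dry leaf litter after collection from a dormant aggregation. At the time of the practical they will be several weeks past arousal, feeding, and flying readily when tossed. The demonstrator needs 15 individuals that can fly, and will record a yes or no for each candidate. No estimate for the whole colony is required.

1. Use the ordinary toss. This species needs a different test during full dormancy, when capable adults ignore tossing but fly from an earthen tile half covered with water. The practical uses aroused beetles that respond to a toss, so that difficulty does not arise.
2. Work in a mesh cage over a soft cloth. The mesh contains the fliers, and the cloth cushions any that fall.
3. Toss one beetle at a time, gently, so that each flight can be assigned to an individual.
4. Accept a beetle when it makes a clear, powered flight. This demonstrates its ability directly and needs no confirmation by tile or dissection.
5. Return any that drop to the colony, noting only that they did not fly on this attempt. The task is to pick proven fliers, so there is no need to diagnose the others.
6. Transfer accepted beetles to a labelled, ventilated box with dry litter, which keeps them apart from untested stock. Stop at 15 and use those for the class.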